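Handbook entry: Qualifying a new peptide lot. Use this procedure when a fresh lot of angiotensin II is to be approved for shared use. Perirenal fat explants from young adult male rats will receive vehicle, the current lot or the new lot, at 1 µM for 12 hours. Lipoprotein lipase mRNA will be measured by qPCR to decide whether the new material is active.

1. Keep donors fed until euthanasia. A 12-hour fast abolishes suppression, so good peptide would look inactive.
2. Dissect six hours after lights-on. Twelve hours also works, but fat taken at lights-on or mid-dark shows no detectable drop in this transcript.
3. Hold preculture length constant. Whether collection time still matters after about two days in culture is unsettled.
4. Divide each rat's fat among all three treatments, so both lots meet equally responsive tissue. Judge the new lot only in runs where the current lot lowers the transcript.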